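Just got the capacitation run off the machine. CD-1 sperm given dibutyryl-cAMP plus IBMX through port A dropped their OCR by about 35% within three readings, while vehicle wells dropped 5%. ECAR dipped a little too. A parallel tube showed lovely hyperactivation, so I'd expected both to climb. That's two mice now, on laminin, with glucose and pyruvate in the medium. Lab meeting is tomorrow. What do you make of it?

My best guess is that the stimulation worked and the hyperactivated sperm pulled off the laminin. Once they swim out of the small measuring chamber, OCR and ECAR both fall, even if each cell is working harder.

If you still have the plate, compare treated and vehicle wells now for bare centres and free swimmers. Otherwise, add the drugs to sperm on laminin under the microscope, mix gently and film for 20 minutes. Also check the raw oxygen and pH traces. An immediate step suggests an injection artefact, so match pH and DMSO and inject into cell-free wells next time. A progressive fall fits detachment, although a real metabolic decrease remains possible if the sperm stayed attached.

For the next mouse, compare laminin with concanavalin A, coated at about 0.5 mg/mL. Attach the sperm without BSA and photograph the same fields before and after the run. Or skip attachment: on an XFp, about 8 million swimming sperm per uncoated 200 µL well (three wells per mouse) keep enough in the 2 µL chamber for stable readings. Normalize to the sperm in that volume, using a post-run count. Mixing should restore oxygen between readings, but check the raw traces, since stimulated sperm may need a lower load. An Oroboros or Clark electrode also measures them in suspension.

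Tomorrow, show both mice separately alongside the hyperactivation result, and say that apparent OCR fell 35% against 5% with vehicle, with detachment the leading explanation still to be tested. I wouldn't yet conclude that capacitation lowers respiration.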